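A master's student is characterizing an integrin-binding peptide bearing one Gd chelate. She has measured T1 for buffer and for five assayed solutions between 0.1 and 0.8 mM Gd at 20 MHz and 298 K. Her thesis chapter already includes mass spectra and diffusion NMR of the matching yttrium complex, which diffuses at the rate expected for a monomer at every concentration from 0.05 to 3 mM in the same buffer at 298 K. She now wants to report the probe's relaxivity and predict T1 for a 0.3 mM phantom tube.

**Question 1. Can one relaxivity describe all five solutions?**

Yes, it can. A single value fails when a peptide conjugate associates increasingly with concentration, because the assemblies tumble more slowly and raise r1. Where that possibility is open, one calculates r1 separately at concentrations spanning about a hundredfold range. Here the diffusion measurements have already settled it. The yttrium complex is a close diamagnetic stand-in for the Gd complex, and it remains monomeric below, across and well above her working range under matching conditions. She should use the usual linear fit.

**Question 2. How does she obtain and report the value?**

She converts each T1 to seconds, takes the reciprocal and plots it against the assayed concentration, c, in mM Gd, including the buffer at zero. She then fits 1/T1 = intercept + r1 × c. As with any calibration, she checks that the residuals show no pattern and that the intercept agrees with the buffer rate. She reports the slope in mM⁻¹ s⁻¹, with an uncertainty that includes the Gd assay, and states the field, temperature and buffer. Because each molecule has one Gd ion, this is also the relaxivity per molecule.

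**Question 3. How does she predict the phantom's T1, and where does that prediction apply?**

She calculates T1 = 1/[1/T1(buffer) + 0.3 × r1], which gives the answer in seconds. The phantom lies inside her measured range, so she needs no further dilutions. The prediction applies to this buffer at 20 MHz and 298 K. It does not establish the value at another field or temperature, or the relaxivity of probe bound to an integrin.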